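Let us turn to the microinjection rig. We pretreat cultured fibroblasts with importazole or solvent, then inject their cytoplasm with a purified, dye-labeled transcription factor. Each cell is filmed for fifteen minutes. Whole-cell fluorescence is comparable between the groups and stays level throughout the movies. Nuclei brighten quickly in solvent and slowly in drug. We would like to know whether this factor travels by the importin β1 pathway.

The customary analysis attributes a weaker nuclear signal to slower transport, and its weakness is that having less protein would also weaken that signal. This matters after transient transfection, where a few hours of importazole can cut overall abundance enough to dim even the cytosol. There you would express a non-nuclear partner with a matching tag and require the nuclear loss to outstrip the general fall. You would also examine whole lysates of both, since experience varies among labs and two proteins need not behave alike.

Now look at what we actually did. We injected finished protein, and its total fluorescence was comparable between groups and constant over time. Any effect on transcription or translation leaves our labeled supply untouched.

So the customary analysis is sound. Subtract background, plot nuclear fluorescence against time for each cell, and compare the initial slopes between treatments across independent sessions. If the treated nuclei reliably fill more slowly, report reduced import, consistent with transport by importin β1. You need no additional expression construct to say so.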